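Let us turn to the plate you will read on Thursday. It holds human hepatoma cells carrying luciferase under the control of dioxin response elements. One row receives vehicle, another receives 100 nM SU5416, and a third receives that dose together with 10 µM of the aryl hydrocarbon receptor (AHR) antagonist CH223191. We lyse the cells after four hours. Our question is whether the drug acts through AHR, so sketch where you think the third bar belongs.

Draw it nearly as tall as the second. The hundredfold excess tempts you to draw it low, but CH223191 is selective about the ligands it blocks, and SU5416 largely escapes it while still acting through AHR. This rests on limited hepatoma work, and laboratories disagree, so check it yourselves. Titrate the antagonist against each agonist you use, with 1 nM TCDD alongside to prove that blockade works. If TCDD falls and SU5416 stays high, compare cells with and without AHR. That comparison tells you whether the receptor is needed.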